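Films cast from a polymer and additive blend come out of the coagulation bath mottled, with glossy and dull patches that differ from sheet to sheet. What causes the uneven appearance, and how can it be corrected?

The likeliest cause is uneven skin formation before immersion. Humid air and drafts start phase separation in patches, leaving rough, dull areas beside glossy skin formed in the bath. Variation between sheets points that way, though there are other candidates.

- For air exposure, cast in a draft-free enclosure below about 30% relative humidity, and keep the delay short and fixed, around 10 seconds.
- A poorly mixed or separating dope also mottles. Dry the ingredients, mix until clear and degas sealed overnight. If haze persists, reduce the additive by a third.
- Uneven immersion leaves bands or tide marks. Slide the plate in with one smooth motion, using a fresh, still bath at a constant temperature.
- Dirty or damp glass causes patches mainly on the underside. Wash it with detergent, rinse with water and alcohol, and dry it fully.

To separate these, inspect the dope with a flashlight, then cast two films, immersing one immediately and the other after a minute. Worse mottling after the wait implicates the air, while streaks visible straight behind the blade implicate the dope. Marks parallel to the waterline point to immersion.

If none of this helps, cast without the additive. A uniform control suggests poor compatibility, so try a lower molecular weight grade. Compare sheets at equal wetness, because partial drying alone can look like mottling.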